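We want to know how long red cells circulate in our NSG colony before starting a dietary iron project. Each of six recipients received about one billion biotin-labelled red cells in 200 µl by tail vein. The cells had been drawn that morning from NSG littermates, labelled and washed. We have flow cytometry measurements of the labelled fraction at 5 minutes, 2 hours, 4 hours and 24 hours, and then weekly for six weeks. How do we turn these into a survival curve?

Start from what a bleed measures. Let D be the number of cells injected, S(t) the fraction still surviving at time t, and a(t) the fraction of survivors that are circulating rather than held in tissues. If the mouse has N circulating red cells in total, the labelled frequency is

f(t) = D × S(t) × a(t) / N.

In an adult with a steady red cell count, dividing by the first bleed cancels D and N:

f(t) / f(5 min) = [S(t) / S(5 min)] × [a(t) / a(5 min)].

This quotient equals survival provided that almost nothing is destroyed in the first 5 minutes and the circulating share stays constant.

Those conditions can fail when human cells enter an NSG mouse, because a substantial part of the dose leaves the blood within minutes. With unwashed, leukocyte-enriched human whole blood, some cells apparently come back. The second bracket then exceeds one, and the normalized curve tends to climb above 100% over 2–4 hours. Measuring recovery in that case calls for a co-injected mouse red cell tracer.

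Here, however, the donors are NSG littermates and the cells are fresh. Such cells mix through the circulation within a few minutes and stay there, with little early loss. Both S(5 min) and a(t) are close to one, so the expression reduces to S(t). Ordinary normalization is right, and no additional tracer is needed.

1. For each bleed, divide labelled red cell events by all red cell events.
2. For each mouse, calculate percent survival as 100 × f(t) / f(5 min).
3. Plot survival against time. Expect a nearly flat first day, followed by a decline over weeks.
4. Interpolate between the bleeds on either side of 50% to find each animal's half-survival time.
5. Report the mean and spread of those six times together with the curves.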